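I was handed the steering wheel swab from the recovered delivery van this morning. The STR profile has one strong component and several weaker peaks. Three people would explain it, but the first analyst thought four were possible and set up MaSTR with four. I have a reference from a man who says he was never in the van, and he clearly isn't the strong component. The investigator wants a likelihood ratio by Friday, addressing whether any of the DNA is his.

I should report the Overall LR, and run it with both three and four contributors. Its "sub-sub-source" label sounds wrong for my question, but the formula is right. For N unrelated unknowns, I hold him in one position, multiply the LRs across all loci, repeat for every position, and average the N products. I'll confirm that our version defines it that way.

The "sub-source" Simple LR doesn't track position, so he could probably collect credit from different weak components at different loci. He could only be a minor, which is where it can run orders of magnitude high. Worse, if that fourth person doesn't exist, I should expect it to exceed 1 even if he left nothing. The Overall LR should then stay below or near 1.

The evidence for this is narrow, so I'll check both figures on our known mixtures with an extra contributor, and run simulated non-contributors under both case models.

Repeat runs should agree within about tenfold. Three could wrongly exclude him if there really were four, so I'll disclose any change in conclusion.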